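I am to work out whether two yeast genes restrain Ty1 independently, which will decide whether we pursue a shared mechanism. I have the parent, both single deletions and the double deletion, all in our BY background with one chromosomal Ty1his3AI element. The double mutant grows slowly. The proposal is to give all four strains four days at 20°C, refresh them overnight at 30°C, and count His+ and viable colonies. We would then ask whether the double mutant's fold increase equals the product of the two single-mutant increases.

The interaction estimate will only be useful if the four measurements are comparable. On day four, the faster strains could be stationary while the double mutant is still growing. In this system, early stationary phase can give an apparent rate around sixfold below the mid-exponential value. That alone could make the double mutant look exceptional. The overnight refresh cannot be trusted to even things out, since regrowing stationary cells at 30°C can itself reduce the His+ fraction.

I can't correct this with a fixed factor. The cause is unresolved, and I don't know whether my mutants would decline equally. I need to match their histories from the start.

First, I will inoculate independent replicates of every genotype at 5,000 cells/mL in rich medium at 20°C. I will sample the parent in mid-exponential phase, at about two days, and wait for each slower strain to reach a similar density. I will take enough volume to compensate for the low cell numbers and put each sample straight onto selective and viability plates. For each, I will record the phase and log2(harvest density/inoculum density) as its doublings.

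Next, I will calculate f, the His+ count per viable cell, and form the ratio (f of the double × f of the parent)/(f of the first single × f of the second single). A value near one, judged against replicate variation, fits multiplicative effects. This describes apparent retromobility, since an earlier harvest isn't known to reveal the true insertion rate.

If we want to use saturation data as well, I will measure replicate parent and double-mutant cultures in mid-exponential phase, at saturation and after a night of regrowth at 30°C. Frequencies that hold or rise as expected would support that protocol. Equal falls would allow relative comparisons with standardized handling, whereas unequal falls would require direct plating after matched doublings and separate reporting by phase.

I will base the decision about a shared mechanism on the matched, directly plated exponential cultures.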